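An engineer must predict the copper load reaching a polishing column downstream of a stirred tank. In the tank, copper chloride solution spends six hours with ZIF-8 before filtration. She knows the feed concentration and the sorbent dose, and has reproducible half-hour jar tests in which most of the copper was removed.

Conservation of copper gives C = C₀ − qm/V, for feed concentration C₀, uptake q and dose m/V. If the solid transforms and releases a fraction f of its half-hour uptake, then C_late = C₃₀ + f(C₀ − C₃₀). Even with surplus ZIF-8, f can be roughly 0.20–0.25. Supposing 90% early removal, the column would receive about triple the predicted load. Early uptake is therefore no safe minimum. Since experience varies among laboratories, she should follow her jars through 24 hours, confirm a plateau, and use the measured six-hour concentration.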